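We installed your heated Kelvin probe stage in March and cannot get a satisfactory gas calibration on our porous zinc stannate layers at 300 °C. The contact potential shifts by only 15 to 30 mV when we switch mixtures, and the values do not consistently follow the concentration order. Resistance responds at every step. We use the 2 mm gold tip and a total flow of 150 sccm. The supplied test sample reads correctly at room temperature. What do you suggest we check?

Please check first for drift in the tip. Gold warms above the stage and can respond to the gas itself, masking your layer's signal. The room temperature test would not reveal this.

Run the same sequence on grounded gold foil at 300 °C. Similar shifts implicate the tip or setup, so allow two hours to settle, keeping spacing, flow and humidity constant. Next, measure your layer with the resistance meter disconnected and both electrodes grounded, since its bias can shift the reading. Briefly switch off the heater too, as an instant jump indicates electrical pickup.

If these pass, 15 to 30 mV may be real, since resistance doubling corresponds to only about 34 mV here. Try 30 minute steps over a tenfold concentration range, referencing each to a fresh baseline.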